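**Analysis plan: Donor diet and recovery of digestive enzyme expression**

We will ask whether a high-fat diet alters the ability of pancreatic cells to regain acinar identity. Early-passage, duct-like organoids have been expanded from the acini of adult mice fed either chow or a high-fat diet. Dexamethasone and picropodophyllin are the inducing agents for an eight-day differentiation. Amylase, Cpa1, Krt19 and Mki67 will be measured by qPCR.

Cultures will receive 10 µM dexamethasone plus 0.2 µM picropodophyllin on days 0 and 2, followed by complete medium changes omitting both on days 4 and 6. These agents trigger redifferentiation but subsequently restrain it, so dosing until harvest would understate recovery.

The primary endpoints will be day-8 Amylase and Cpa1, with the mouse as the replicate. Krt19 and Mki67 will be descriptive only, since they also drop when maturation is blunted. Continuously dosed sister wells will check the withdrawal benefit within each diet, where its size is unknown.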